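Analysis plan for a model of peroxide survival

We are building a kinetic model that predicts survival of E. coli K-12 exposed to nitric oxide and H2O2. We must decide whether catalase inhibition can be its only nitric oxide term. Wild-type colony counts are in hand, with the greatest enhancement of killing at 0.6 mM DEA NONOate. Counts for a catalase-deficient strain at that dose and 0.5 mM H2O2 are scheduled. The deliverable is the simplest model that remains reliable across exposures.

Survival under nitric oxide is the net result of opposing effects with different dose responses. Sensitization through blocked respiration saturates near 0.03 mM donor, catalase inhibition needs much more, and excess nitric oxide protects. The scheduled mutant condition could therefore show no interaction and lead us to omit two real processes.

Before selecting a model, we will add 0.06 mM donor with 0.5 mM H2O2 as the primary mutant condition. It will sit within a grid of 0, 0.06, 0.15 and 0.6 mM donor by 0, 0.25, 0.5 and 0.75 mM H2O2. Because these values come from one background and medium, we will check that the low doses stop oxygen consumption.

We will compute I = log10[S(both) / (S(donor) × S(H2O2))] from surviving fractions and allow nonmonotonic curves. Reproducibly negative values will require a catalase-independent sensitizing term. A return toward zero or above at high donor will require a protective term, kept empirical because its mechanism is unproven. We will omit the second sensitizing term only if sensitization is absent throughout.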